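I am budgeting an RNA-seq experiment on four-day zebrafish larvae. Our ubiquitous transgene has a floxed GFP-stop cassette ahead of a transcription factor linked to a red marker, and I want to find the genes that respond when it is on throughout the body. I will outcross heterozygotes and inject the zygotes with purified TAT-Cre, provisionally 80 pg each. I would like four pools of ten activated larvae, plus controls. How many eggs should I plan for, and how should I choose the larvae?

Raise the dose to about 1 ng first, or you will probably sequence larvae whose transgene never came on. Your 80 pg is an mRNA-sized amount, and protein, unlike a translated message, provides no continuing supply. Even 0.5 ng leaves mostly mosaics, which would dilute your expression differences.

Dilute the stock to 1 µg/µL in ultrapure water on ice that morning, and inject 1 nL into the cell. Avoid jumping to 10 ng, where about half the embryos may be dead or malformed.

The carriers needed equal the larvae wanted ÷ (healthy fraction × fully converted fraction). With a yield near two thirds, forty larvae require about sixty carriers. Allow eighty, which means 160 eggs from your cross. Collect more for uninjected and mock-injected controls.

Pool only larvae that are evenly red and lack GFP. The dose is based on one protein lot and one reporter, and your factor could itself affect survival, so try 0.5, 1, 2 and 5 ng before booking the sequencing, and use the dose with the best yield.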